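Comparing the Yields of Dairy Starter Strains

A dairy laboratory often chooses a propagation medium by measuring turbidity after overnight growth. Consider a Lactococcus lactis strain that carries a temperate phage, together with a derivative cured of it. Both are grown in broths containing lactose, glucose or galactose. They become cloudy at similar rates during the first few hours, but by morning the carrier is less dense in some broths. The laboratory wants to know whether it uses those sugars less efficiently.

An overnight optical density (OD) reflects both the cells produced and the cells lost. A lysogen may grow well and then lyse, even with no inducer added, and an endpoint cannot distinguish this from poor sugar use.

E. coli K-12 illustrates how large the error can be. When it carries the O104:H4 outbreak Stx2a phage or a close relative, it can match its parent's exponential growth in LB, then crash early in stationary phase to roughly 10-30% of the parent's final OD. Induction is the apparent cause, although the evidence is limited. Lysogens of another Stx2a phage, 933W, can release no detectable phage when uninduced. Neither the crash nor its size can therefore be assumed for Lactococcus, which must be tested directly.

First, record both strains for a full 24 hours in each broth, measuring uninduced phage release if a sensitive indicator is available. Titers alone do not show whether OD falls. Tabulate doubling time, peak OD, final OD and the fraction lost, 1 − final/peak.

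Second, assay a phage gene and a chromosomal reference by qPCR in the exponential starter and the final whole culture from every medium. For each sample, ΔCt = Ct(phage) − Ct(reference). Then ΔΔCt = ΔCt(final) − ΔCt(starter), and the fold increase is 2^(−ΔΔCt).

Third, read the measurements together. A decline accompanied by a large copy increase supports induction. A low, steady plateau with an unchanged ratio points toward poor growth.

Fourth, test individual sugars in a defined medium that supports the organism. Defects that do not track copy increases support a separate metabolic cost. If carryover from rich broth produces two growth phases, calculate doubling time from the later one.

Finally, verify by colony PCR that survivors still carry the prophage. Viable counts spanning any decline give an additional check that cells are dying.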